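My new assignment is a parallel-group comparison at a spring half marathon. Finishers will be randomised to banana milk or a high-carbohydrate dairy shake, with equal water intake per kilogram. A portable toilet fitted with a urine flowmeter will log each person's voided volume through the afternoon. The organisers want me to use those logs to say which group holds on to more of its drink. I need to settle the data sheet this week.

The flowmeter records only urine, so (intake − urine)/intake will treat diarrhoea as water kept. Milk drinks are partly malabsorbed after prolonged running, even in lactose-tolerant athletes, and randomising people cannot remove a loss caused by the drink. My sheet therefore needs each bowel movement's consistency and approximate mass over the same hours, including zeros. I will compare group means, setting the lower-urine group's extra stool against its urine saving. If it is small by comparison, I keep the ranking. If it rivals the saving, I declare the result unresolved unless I can measure and subtract stool water.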